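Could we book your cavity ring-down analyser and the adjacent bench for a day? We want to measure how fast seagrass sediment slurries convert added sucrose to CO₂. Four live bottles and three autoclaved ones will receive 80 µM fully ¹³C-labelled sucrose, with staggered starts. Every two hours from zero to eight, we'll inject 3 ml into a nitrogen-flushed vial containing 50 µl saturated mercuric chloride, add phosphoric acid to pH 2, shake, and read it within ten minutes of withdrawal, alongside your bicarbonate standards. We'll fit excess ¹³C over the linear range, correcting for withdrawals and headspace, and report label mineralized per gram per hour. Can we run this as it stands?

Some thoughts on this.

Seagrass sediment makes more than CO₂. Sulfate reducers produce sulfide, added sugar can encourage them, and acidification releases it as hydrogen sulfide, which can distort carbon isotope readings in a cavity ring-down analyser. That bias could grow with time in the live bottles, so the autoclaved controls wouldn't correct it.

But the sample meets mercuric chloride before the acid. A saturated solution is about 0.26 M, so 50 µl supplies roughly 13 µmol of mercury, enough to bind a little over 4 mM sulfide in 3 ml. Mercuric sulfide stays insoluble at pH 2. Oxidizing all the sucrose through sulfate reduction would yield only about 0.5 mM sulfide, leaving considerable capacity for what was already present. A dense slurry unusually rich in iron sulfide could exceed that, but nothing here points to one. The preservative should therefore also remove the interference.

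Would there be enough signal? The sucrose supplies 960 µM labelled carbon against a few millimolar inorganic carbon, so even one percent mineralization should be obvious. Carbonate grains could add unlabelled CO₂, but calculating the amount of excess ¹³C from concentration and isotope fraction accounts for that dilution, and reaching pH 2 converts essentially all the bicarbonate.

The microbes may use up the sucrose before eight hours, which fitting only the linear range addresses. Mercury and acid stop metabolism in the vial, prompt reading limits leakage, and withdrawals and headspace are already corrected for. Seven bottles at five times make 35 samples, feasible in a day with staggered starts.

I'm fairly confident this will give a sound rate of label mineralization, so yes, book the day and follow the plan unchanged.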